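## Similarly smooth colonies can differ widely in expression

In the fluffy haploid yeast F45, deleting either FLO11 or the cell wall gene CIS3 makes colonies smooth. Yet cis3Δ changes expression little, while flo11Δ changes it much more, repressing TEC1, MGA1 and FLO10. Most of the strongest changes in smooth strains with an extra chromosome XV or XVI, which repress FLO11, recur in flo11Δ. Using flo11Δ as your only smooth control would therefore lead you to blame visible smoothness for changes that it is not enough to cause.

Why the deletions differ isn't established. Losing Flo11 may feed back on morphology signaling. Alternatively, lost adhesion may alter cell packing and access to nutrients and oxygen, in which case cis3Δ could underestimate the effect of internal colony architecture.

## Use cis3Δ to estimate the effect of smoothness

1. Build two independent isolates each of cis3Δ and flo11Δ in the fluffy parent.
2. Grow them alongside the parent and your smooth variant for four days on YPD plates with 2% glucose, and confirm that the deletions are smooth.
3. Sequence replicate whole-colony RNA samples, and calculate fold changes against the parent from the same batch. If the variant has an extra chromosome, a workable correction is to exclude that chromosome from normalization and halve its expression values.
4. Compare the sizes of the changes among the variant's strongest responders. Genome-wide correlation can hide the difference, because both deletions match the aneuploids about equally modestly.
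5. Treat changes of similar size and direction in all the smooth strains as candidate effects of smoothness. Report those shared only with flo11Δ as reproduced by FLO11 deletion.

## Check cis3Δ in other backgrounds

The contrast is known only for bulk RNA from F45 under these conditions. Both deletions keep irregular colony edges, so neither controls for every aspect of shape.

Elsewhere, grow the equivalent strains side by side. Run replicated RT-qPCR for FLO11, TEC1, MGA1, FLO10 and your genes of interest. If cis3Δ stays fluffy or loses most FLO11 expression (in F45 it loses about a quarter), seek another control. If both deletions are smooth but differ in expression, first try the one closer to the parent. If they agree, either serves for those genes, but keep both for sequencing. This shows whether the choice of control matters, but not why.

## Match the control to the question

Comparing flo11Δ with its parent is right for asking what FLO11 loss does overall. For scoring F45 plates, flo11Δ is an adequate non-fluffy reference. To measure a variant's total expression change, the isogenic parent is enough. To attribute part of that change to visible smoothness, include cis3Δ and base the estimate on it.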